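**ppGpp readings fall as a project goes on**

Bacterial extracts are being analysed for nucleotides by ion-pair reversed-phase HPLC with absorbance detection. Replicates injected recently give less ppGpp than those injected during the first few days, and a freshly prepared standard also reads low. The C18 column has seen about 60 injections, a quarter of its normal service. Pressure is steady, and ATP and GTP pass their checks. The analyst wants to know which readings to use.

**Probable cause.** Enlarge the trace and look for a low, broad component overlapping the ppGpp peak. This can develop within 30–50 injections, and leaving it out understates the amount. Phosphate-binding divalent metals are thought to build up on the column. Water and acetonitrile remove them poorly, and a replacement column may soon behave the same way.

**Remedy.** These volumes suit a 150 × 4.6 mm column.

1. Verify that pH 8 is permitted.
2. Displace the eluent with 20 mL of 5% acetonitrile.
3. Pass through 20–30 mL of 50 mM EDTA, pH 8.0.
4. Follow without delay with 30 mL of 5% acetonitrile, since strong organic solvent precipitates EDTA.
5. Complete the normal organic cleaning, then condition with ion-pair eluent to constant retention.
6. Reinject the standard. If it has not improved, investigate column damage.

Rerun affected extracts, because no correction factor is established.

**Prevention.** Make this wash routine at every 20–25 injections. Compare ppGpp area, width and symmetry with new-column values at every tenth injection, and wash sooner if they drift. The schedule is provisional, and the evidence for metals is indirect.

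**If extracts remain unreadable.** Maintenance may not reveal basal ppGpp or pppGpp, or flatten the baseline beneath induced ppGpp. When spikes at realistic concentrations fail, reserve C18 for housekeeping nucleotides. Transfer ppGpp and pppGpp to a 5 µm, 150 × 4.6 mm strong anion-exchange column, run isocratically at 1.5 mL/min in 0.36 M ammonium phosphate (pH 3.4) with 2.5% acetonitrile. Monitor 252 nm. Basal measurements need roughly five OD600 units. Peaks elute earlier as this column ages, so spike every 10–20 runs.

**Before reporting.** Confirm that cells were rapidly filtered into cold acetic acid. Using samples spiked while frozen, calculate (spiked area − unspiked area) / pure standard area for each nucleotide, and divide its result by that fraction.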